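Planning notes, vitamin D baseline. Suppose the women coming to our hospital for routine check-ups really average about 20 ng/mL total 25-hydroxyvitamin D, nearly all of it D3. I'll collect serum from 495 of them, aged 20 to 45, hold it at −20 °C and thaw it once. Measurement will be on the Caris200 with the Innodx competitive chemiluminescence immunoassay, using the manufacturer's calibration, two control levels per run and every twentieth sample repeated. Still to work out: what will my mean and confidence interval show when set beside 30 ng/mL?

I'll start in the blood, where 25-hydroxyvitamin D travels almost entirely on vitamin D binding protein and albumin. Both stay in the serum, so little is left with the clot, and they keep this greasy molecule off the tube walls. Could it turn into something else in the freezer? It is very stable in serum, so I expect negligible loss at −20 °C with one thaw, followed by mixing.

Next, the assay must release it from those proteins. Anything still bound escapes the antibody and is washed away, giving a low result. Pregnancy and oral oestrogen raise binding protein, which is relevant at these ages. Still, the kit's release step is designed for serum, and even a 15% shortfall in a fifth of my women would lower the mean by only about 0.6 ng/mL.

At the antibody, unequal recovery of D2 hardly matters because nearly everything is D3. The 24,25-dihydroxy metabolite could be counted too, but it circulates at roughly a tenth of the parent concentration or less, so I would expect it to add perhaps 1 or 2 ng/mL. Washing then removes most of the matrix before light is converted to concentration. My controls will catch drift, though they may share a calibration bias. How large would the combined error need to be? Reading 20 as 30 takes a 50% overestimate, whereas a plausible bias of roughly 10 to 20% leaves me between 16 and 24.

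I therefore expect a mean near 20 ng/mL, clearly below 30. Assuming a rough standard deviation of 7 to 8, my standard error is about 0.35, giving a 95% interval of about ±0.7, or 19.3 to 20.7 around a mean of 20. That interval covers sampling error only, but realistic assay bias will not close the gap: these women average about 10 ng/mL below the benchmark, although some individuals will exceed it.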